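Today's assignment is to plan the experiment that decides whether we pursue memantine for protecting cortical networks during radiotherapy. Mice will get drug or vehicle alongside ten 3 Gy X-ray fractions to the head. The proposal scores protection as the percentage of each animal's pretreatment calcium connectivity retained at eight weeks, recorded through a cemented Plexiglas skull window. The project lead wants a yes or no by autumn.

Measured connectivity depends on window clarity, which this X-ray course may degrade. Even perfect neural protection could then look incomplete, and unexposed sham windows would not reveal why. I will therefore finish irradiation before attaching any windows and drop the percentage-retained score. Both treated arms will be compared with separate unirradiated mice of the same age, implanted and imaged on the same days. The optical risk is poorly documented, so I could restore baselines if exposed and unexposed windows proved equally bright and sharp in living mice through week eight.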